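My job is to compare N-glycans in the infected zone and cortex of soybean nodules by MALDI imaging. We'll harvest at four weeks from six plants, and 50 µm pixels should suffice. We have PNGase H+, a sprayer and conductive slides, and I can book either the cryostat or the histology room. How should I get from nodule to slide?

What I'm detecting has to be cut from a larger molecule, in place, after a series of washes. Any such assay needs the carrier to stay put and the cutting site to stay exposed. The gentlest preparation may secure neither, since it does nothing to tie molecules down.

My carriers are glycoproteins, and the gentle option is the cryostat. Fresh-frozen nodule sections can give nothing annotatable, where fixed ones give a couple of dozen compositions. Washout or poor access after dehydration is probably responsible, though that is untested. I could lose the whole zone comparison.

So I'll use formalin and paraffin: 24 hours in 10% formalin, a 30-minute cold rinse, graded ethanol, xylene, wax, and 7 µm sections. Once they are dewaxed and rehydrated, they get 30 minutes of steam in citraconic buffer near pH 3 and go straight into the desiccator. I'll omit the customary water exchange, as PNGase H+ prefers about pH 2.6. Since experience varies among labs, I'll check a pilot paraffin section beside a frozen one for xylosylated and core-fucosylated glycans before committing the harvest.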